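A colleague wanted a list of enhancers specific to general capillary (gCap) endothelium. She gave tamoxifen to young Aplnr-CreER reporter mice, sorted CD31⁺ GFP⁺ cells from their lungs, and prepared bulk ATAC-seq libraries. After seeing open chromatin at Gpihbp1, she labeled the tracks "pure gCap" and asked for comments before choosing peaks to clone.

The tracks should read "gCap-enriched Aplnr-lineage endothelium." Roughly 4% of the cells this driver labels sit in arteries and veins, including large ones. That estimate comes from imaging, which may overlook the smallest vessels, and the purity of the sort is unmeasured. Open Gpihbp1 settles nothing because labeled venules also express it.

Her libraries can describe broad accessibility patterns. Calling an enhancer gCap-specific takes more, since a weak peak could come entirely from venous cells.

She should pilot a CD157⁻ Kit-high gate within live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, setting boundaries with fluorescence-minus-one controls. CD157 is meant to remove veins and venules, and Kit to favor gCap cells, but both stains need validation. She should therefore take RNA from the parent, retained, and rejected fractions and check that venous Slc6a2 and Amigo2 and arterial Gja5 fall in the retained cells while Aplnr persists. If so, she can repeat ATAC-seq on that fraction and prioritize the peaks that remain. Otherwise, single-cell profiling is the better way to assign them.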